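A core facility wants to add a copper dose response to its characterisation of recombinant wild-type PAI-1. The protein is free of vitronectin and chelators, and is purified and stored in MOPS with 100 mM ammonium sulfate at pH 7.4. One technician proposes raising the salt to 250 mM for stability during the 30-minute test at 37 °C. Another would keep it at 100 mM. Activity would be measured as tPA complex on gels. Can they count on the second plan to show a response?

Question 1. What would go wrong at the higher salt level?

The protein would look resistant. High ammonium sulfate suppresses copper inactivation of free PAI-1, for reasons still unknown. At 250 mM, more than 1 mM copper is needed to halve activity, so an ordinary dose series misses the midpoint.

Question 2. Can they rely on the 100 mM plan?

Yes. This protein gives a measurable response under these conditions, with a midpoint of roughly 150 µM total copper. Whether sensitivity returns immediately after diluting a high-salt stock is unsettled, but their stock needs no such recovery. They should expect to lose about a quarter of the activity even without copper.

Question 3. What procedure should the facility adopt?

Prepare zero and 5–1000 µM CuSO₄ in 50 mM MOPS, 100 mM ammonium sulfate, and readjust to pH 7.4 with NaOH. Incubate 4 µM PAI-1 for exactly 30 minutes at 37 °C, then add equimolar tPA. Subtract background from the complex bands and normalise to the incubated copper-free control. Adopt the second technician's plan and report the midpoint from that curve.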